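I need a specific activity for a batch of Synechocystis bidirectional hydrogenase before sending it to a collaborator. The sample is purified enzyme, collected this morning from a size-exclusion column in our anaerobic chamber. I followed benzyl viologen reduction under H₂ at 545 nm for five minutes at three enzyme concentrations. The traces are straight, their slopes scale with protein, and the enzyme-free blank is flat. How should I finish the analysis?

The usual approach is to convert the linear slope directly into activity, and its weakness is that it counts only enzyme working at that moment. This matters in long assays of crude supernatant, which can slow and stall despite anoxic handling. Those extracts call for anaerobic desalting followed by 2.5 mM reduced glutathione.

Your enzyme, however, is purified and has just passed through an anoxic sizing column, so the lysate's small molecules are already gone. Your traces also show neither lag nor decay. Go ahead with the data you have.

1. Fit each five-minute trace and subtract the blank slope.
2. Determine absorbance per mM in the same vessel, using viologen reduced with titanium(III) citrate.
3. Calculate µmol H₂/min/mg as slope per minute × assay volume in mL ÷ (2 × absorbance per mM × mg enzyme). The two accounts for the two dye molecules reduced per H₂.
4. Report the mean and spread, with temperature, pH, dye concentration and H₂ fraction, since the rate applies to those conditions.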